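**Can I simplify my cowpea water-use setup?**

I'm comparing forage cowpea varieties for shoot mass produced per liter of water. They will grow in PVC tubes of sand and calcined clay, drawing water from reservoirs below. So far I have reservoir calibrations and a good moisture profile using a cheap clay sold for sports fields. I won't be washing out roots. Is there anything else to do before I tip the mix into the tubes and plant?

Line all the tubes with polyethylene, and grow some cowpea to maturity in that particular clay before committing to it.

Skipping the plastic seems reasonable when no roots have to come out, but soybean in this kind of setup can stay small and root shallowly in unlined pipe. If cowpea does likewise, you would be ranking stunted plants. The evidence covers just one soybean system and the mechanism is unsettled, so cowpea may differ. To find out, grow replicated lined and unlined tubes side by side, weigh the shoots and measure rooting depth. Keep the liners until you know.

Run the tubing down the whole rooting section, leave it open underneath so wicking continues, and tap the mix down inside. Treat any border tubes the same way, or their smaller plants may let extra light in.

As for the clay, your profile only shows that it moves water. A mix can do that and still kill plants early. Watch your pilot plants for dead spots on the leaves, and switch products if they decline.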